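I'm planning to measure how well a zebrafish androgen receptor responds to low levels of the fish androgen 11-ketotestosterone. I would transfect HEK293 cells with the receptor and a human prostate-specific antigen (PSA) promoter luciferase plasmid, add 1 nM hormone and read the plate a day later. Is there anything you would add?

Add a second reporter and more doses. In COS-7 cells with wild-type androgen receptor, the PSA reporter is strong at 10 nM dihydrotestosterone but nearly silent at 1 nM, where GRE2-TATA-Luc, built on two hormone response elements, responds well. Results vary by lab, and your receptor, hormone and cells may behave differently. If the pattern carries over, a working receptor would look inactive. Run both reporters with vehicle and 0.1, 1 and 10 nM 11-ketotestosterone. Keep PSA if it responds well at 1 nM, and switch if only GRE2-TATA-Luc does.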